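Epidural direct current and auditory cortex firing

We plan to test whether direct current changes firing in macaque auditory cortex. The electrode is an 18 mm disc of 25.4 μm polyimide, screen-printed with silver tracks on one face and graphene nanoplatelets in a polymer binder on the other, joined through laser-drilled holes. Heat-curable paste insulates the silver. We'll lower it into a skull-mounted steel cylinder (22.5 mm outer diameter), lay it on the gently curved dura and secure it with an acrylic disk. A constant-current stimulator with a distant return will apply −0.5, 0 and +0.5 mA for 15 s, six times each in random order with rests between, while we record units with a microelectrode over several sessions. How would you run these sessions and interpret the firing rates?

I start with the dose. The disc covers about 2.5 cm², giving 0.2 mA/cm² and, roughly, a few volts per metre in the underlying cortex, enough to modulate firing modestly.

Could the electrode also act chemically? Each pulse carries 7.5 mC, probably more than the printed carbon can store capacitively. Even complete conversion, however, yields only about 80 nmol of acid or base, against roughly 2,500 nmol of bicarbonate in 0.1 mL of tissue fluid. With dura and cerebrospinal fluid intervening, I doubt that pH would drive cortical firing. The silver is insulated and faces away, so it should matter only if the seal or the filled holes leak.

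The steel cylinder could divert current through pooled saline, but if it is electrically floating, I expect some redistribution rather than loss of stimulation. The acrylic could press on the cortex, but light seating adds little pressure, and it is the same during zero-current trials.

I would go ahead, keeping the cylinder isolated from the return and ground, removing excess fluid, and advancing the microelectrode through an insulated opening or beside the disc. I would monitor stimulator voltage, allow about a minute or until baseline returns between trials, exclude switching transients, and retain units with stable waveforms and noise. For each unit, I would compare the change from its preceding baseline with that in zero-current trials. Reversible, polarity-dependent differences would indicate modulation by the current, most likely with more firing under anodal and less under cathodal stimulation, although neuronal orientation in folded auditory cortex can reverse the sign.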